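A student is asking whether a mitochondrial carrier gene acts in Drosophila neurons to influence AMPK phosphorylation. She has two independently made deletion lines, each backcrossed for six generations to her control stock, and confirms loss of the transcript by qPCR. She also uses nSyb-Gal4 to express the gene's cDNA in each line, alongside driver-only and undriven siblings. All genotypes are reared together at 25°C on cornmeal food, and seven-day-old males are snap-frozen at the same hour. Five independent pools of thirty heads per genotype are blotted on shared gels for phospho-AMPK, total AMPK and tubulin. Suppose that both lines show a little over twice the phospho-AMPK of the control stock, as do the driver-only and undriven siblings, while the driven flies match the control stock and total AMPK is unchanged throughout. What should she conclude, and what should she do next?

Two independent deletions giving the same increase make an incidental mutation an unlikely cause. Six backcrosses can leave linked variation in place, but that would not readily explain why the gene's own cDNA corrects both lines. Driver-only and undriven siblings stay high, so neither Gal4 nor the transgene insertion accounts for the rescue, and any leaky expression is evidently too weak to confuse it.

The phosphate on AMPK is labile, and could be gained during stress before freezing or lost to phosphatases during extraction. Such an artefact would, however, have to follow genotype across five independent pools and distinguish rescued flies from their siblings. With shared rearing, matched age and sex, simultaneous snap-freezing and shared gels, that seems improbable. Unchanged total AMPK, with tubulin for loading, also argues against a difference in kinase abundance or protein recovery.

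A head extract combines neurons with glia, fat body and muscle, so the extra phospho-AMPK need not all come from neurons. The carrier itself should remain in the mitochondria of the cells that make it, but its effects could reach other cells through metabolites, hormones or feeding behaviour. Those routes would still begin with the gene acting in neurons, which is what she asked. They would matter only for a claim that AMPK responds within the same cells. Likewise, Gal4 may supply more carrier than normal, but a return to the control level in both lines fits restored function well. It shows that neuronal expression is sufficient, without excluding roles in other tissues.

She can conclude with reasonable confidence that losing the gene raises AMPK phosphorylation in adult male heads a little over twofold, and that expressing it in neurons is sufficient to restore the normal level. No further control is needed for that claim, so she should write it up in those terms, showing the five pools as the replicates.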